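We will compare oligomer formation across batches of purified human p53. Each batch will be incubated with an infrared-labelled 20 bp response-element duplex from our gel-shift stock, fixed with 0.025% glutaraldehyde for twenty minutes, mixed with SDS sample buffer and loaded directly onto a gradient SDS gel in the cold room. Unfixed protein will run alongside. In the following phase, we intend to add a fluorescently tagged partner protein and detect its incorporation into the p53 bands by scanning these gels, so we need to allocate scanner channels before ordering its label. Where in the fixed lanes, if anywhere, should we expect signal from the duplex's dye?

My starting expectation is that glutaraldehyde links p53 subunits through lysines while reacting poorly with paired DNA bases. SDS would then release the duplex, which at 20 bp should run near the front. An amino linker used to attach the dye is already occupied, so it offers little opportunity for coupling, and a covalently attached dye should not transfer to protein.

But release assumes that SDS can still unfold the protein. Glutaraldehyde also makes links within subunits and across neighbouring domains, so it can lock in the shape that holds DNA. On a response element, four p53 core domains pack around the duplex, with further connections through the tetramerisation domains and lysine-rich tails nearby. Fixing that assembly could preserve the binding surface or cage the DNA without forming any bond to it. These samples are loaded directly, with no heating described, and run cold, which favours survival of both the duplex and such a complex.

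Against that, a short linear duplex could slip out of a loosened cage, and bound SDS would repel it. I therefore can't predict the retained fraction. Still, infrared scanning is sensitive enough that a small fraction would give a band, exactly where incorporation of the partner is to be scored. The unfixed lanes would not warn of this, because their complexes should dissociate normally.

I expect free duplex near the front, if it has not run off, and I think additional signal at the fixed tetramer and any larger species is likely enough to plan around, with little at monomer or dimer. I would reserve that infrared channel for DNA and order a spectrally well separated partner label, first scanning a fixed p53 plus duplex lane in both channels to confirm that the partner's channel is clear.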